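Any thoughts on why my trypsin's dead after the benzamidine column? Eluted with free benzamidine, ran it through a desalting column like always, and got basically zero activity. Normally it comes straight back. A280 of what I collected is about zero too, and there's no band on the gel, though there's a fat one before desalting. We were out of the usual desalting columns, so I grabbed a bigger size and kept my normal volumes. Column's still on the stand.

Your trypsin is almost certainly still in the desalting column, so don't bin it. A bigger bed has a larger void volume, and your usual volumes would have stopped before the protein came out.

Run more buffer through now, about one full bed volume, collecting small fractions on ice. Pool the first A280 peak after checking activity. Benzamidine comes later and also absorbs in the UV, so keep late fractions separate or you'll inhibit the enzyme again. If nothing appears, run another half bed volume and check any flow-through you saved.

Trypsin digests itself at neutral pH, so the wait may have cost some activity. For storage, bring the pool to about pH 3 and freeze aliquots. Next time, use the loading and elution volumes specified for that column size.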